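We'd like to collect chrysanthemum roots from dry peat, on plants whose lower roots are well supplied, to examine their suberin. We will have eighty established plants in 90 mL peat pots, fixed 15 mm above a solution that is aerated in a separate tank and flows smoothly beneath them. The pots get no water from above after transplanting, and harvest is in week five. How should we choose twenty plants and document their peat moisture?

Spray from bursting bubbles is what most people would ask about, but your aeration takes place elsewhere. The less obvious issue is that the compartment you want dry is tied to the wet one by many flexible strands. Surface tension gathers such strands when they are wet, and the slender spaces within the bunch lift liquid, easily by a few centimetres.

The lower roots that supply your plants can therefore water the peat as well. Choosing the most abundantly rooted plants would make this more likely. You could section roots from almost saturated peat, label them as drought-exposed, and be wrong about their surroundings by 40 percentage points or more.

Across a gap like yours, a bundle of just three roots can sustain over 70% water by volume. A pot that was dry before its roots crossed may be very wet by harvest, so an early reading won't qualify it.

Record the gap and pot height, and inspect from the side weekly, because lifting a pot can bundle its roots. Mark each as having no roots in solution, separate roots or a continuous wet bundle. The first class lacks the supply you want, and the last should be presumed wet. Your candidates are plants whose roots stay separate, but even these need measuring. At harvest, take the root sample, promptly weigh the peat, oven-dry it, and calculate percent water as 100 × grams lost / 90. Collect more than twenty if you can, and keep only those that meet a dryness limit set beforehand.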